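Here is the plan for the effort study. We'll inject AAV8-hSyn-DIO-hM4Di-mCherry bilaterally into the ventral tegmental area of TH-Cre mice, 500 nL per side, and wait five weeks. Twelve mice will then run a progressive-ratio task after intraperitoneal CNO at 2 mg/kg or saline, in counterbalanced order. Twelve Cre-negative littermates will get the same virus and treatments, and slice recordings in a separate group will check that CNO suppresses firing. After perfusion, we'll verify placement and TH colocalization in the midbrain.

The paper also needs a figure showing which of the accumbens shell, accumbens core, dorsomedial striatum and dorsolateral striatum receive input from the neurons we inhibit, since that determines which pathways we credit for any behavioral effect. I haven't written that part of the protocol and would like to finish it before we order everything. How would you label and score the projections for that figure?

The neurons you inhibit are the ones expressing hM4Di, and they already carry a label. But does that label reach everywhere their axons go? The mCherry is fused to the receptor, so it shows where the cell delivers hM4Di, and some branches may receive too little to detect even with an antibody. Systemic CNO acts at the cell bodies and can reduce output through those branches anyway. A pale dorsal striatum could therefore make the manipulation look more specific to the accumbens than it is.

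I would add a Cre-dependent, unfused EYFP virus of the same serotype and promoter to the order and co-inject it within the 500 nL, so that axons are filled regardless of receptor trafficking. In the midbrain, confirm that EYFP and mCherry mark largely the same cells, including any in the substantia nigra. Then stain for EYFP at matched striatal levels, image at fixed settings, and have a blinded scorer measure the fraction of shell, core, dorsomedial and dorsolateral striatum covered by fibers. Plot those values for each mouse, and treat every region with EYFP input as potentially inhibited, even where mCherry is sparse.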